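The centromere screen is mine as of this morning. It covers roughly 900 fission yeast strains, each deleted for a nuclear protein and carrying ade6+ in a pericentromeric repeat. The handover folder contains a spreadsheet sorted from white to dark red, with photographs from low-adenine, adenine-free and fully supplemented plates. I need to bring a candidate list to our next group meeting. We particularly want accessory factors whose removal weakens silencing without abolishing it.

It would be easy to copy the top of the spreadsheet, and for severe defects that would work about as well as anything. But accessory factors will probably have intermediate phenotypes, and that is where colour does badly. I should expect moderate growth without adenine to give something like fourfold better enrichment for known silencing genes than moderate paleness. Perhaps many deletions just change pigmentation, though that has not been established.

The adenine-free plates will therefore decide my list. First I must check how they were made. I need quadruplicate pins on PMG with the other required supplements, alongside wild type, clr4Δ and sir2Δ. About five days at 32°C is the starting point, but what matters is that the mild sir2Δ control visibly outgrows wild type. If it does not, I will repin and adjust the timing. The supplemented plates will tell me which strains are simply sick.

Next I will hide the colour column and score size. Strong growers get 1, intermediate growers get 2, those marginally above wild type get 3, and those like wild type get 4. All the 1s and 2s make the list. A red 2 stays in, and I will hold no spaces for attractive pinks.

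Because this rule has only limited support, I will then work out the proportion of known silencing genes in each class, separately for size and colour. If known genes still turn up among the 3s, I will extend the list. I also want to see mild ones included.

For validation, I will check deletions by PCR in my hits and in the known genes I missed. RT-qPCR comes next, with a threshold of twofold over wild type for native centromeric transcripts. Strains below it get retested with ura4+ at the same site to see whether their effect is peculiar to adenine.

At the meeting I should explain that I may lose weak mutants such as those in SHREC, along with some real colour-only hits, and that essential genes and stronger silencing are outside this screen.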